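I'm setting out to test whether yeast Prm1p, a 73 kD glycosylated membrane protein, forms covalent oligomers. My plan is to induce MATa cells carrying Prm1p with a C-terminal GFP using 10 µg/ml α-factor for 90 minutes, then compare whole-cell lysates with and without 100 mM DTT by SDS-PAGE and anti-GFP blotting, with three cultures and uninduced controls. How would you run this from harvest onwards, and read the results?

SDS separates most noncovalent partners but leaves disulfides intact, so a disulfide-linked oligomer runs high until DTT reduces it. GFP's weak self-association is noncovalent and won't survive SDS, and its cysteines are poorly placed to link subunits, so the tag is very unlikely to produce that pattern.

Harvest into cold 10% TCA to freeze thiol exchange, bead-beat, and wash the pellet with acetone. Resuspend in SDS-urea buffer near pH 7 with protease inhibitors and 20 mM N-ethylmaleimide to block free cysteines. Split each lysate, add DTT to half, and warm at 37–50°C, since boiling can aggregate membrane proteins. Run a low-percentage gel with empty lanes between reduced and unreduced samples, then transfer and probe.

Expect the monomer at roughly 100 kD plus glycan, with little or no signal in uninduced cells. A band around twice that size, collapsing to monomer with DTT in all three cultures, indicates a disulfide-linked complex consistent with a homodimer. Co-precipitating two differently tagged copies would establish the partner's identity. Monomer in both lanes means no detectable disulfide-linked oligomer.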